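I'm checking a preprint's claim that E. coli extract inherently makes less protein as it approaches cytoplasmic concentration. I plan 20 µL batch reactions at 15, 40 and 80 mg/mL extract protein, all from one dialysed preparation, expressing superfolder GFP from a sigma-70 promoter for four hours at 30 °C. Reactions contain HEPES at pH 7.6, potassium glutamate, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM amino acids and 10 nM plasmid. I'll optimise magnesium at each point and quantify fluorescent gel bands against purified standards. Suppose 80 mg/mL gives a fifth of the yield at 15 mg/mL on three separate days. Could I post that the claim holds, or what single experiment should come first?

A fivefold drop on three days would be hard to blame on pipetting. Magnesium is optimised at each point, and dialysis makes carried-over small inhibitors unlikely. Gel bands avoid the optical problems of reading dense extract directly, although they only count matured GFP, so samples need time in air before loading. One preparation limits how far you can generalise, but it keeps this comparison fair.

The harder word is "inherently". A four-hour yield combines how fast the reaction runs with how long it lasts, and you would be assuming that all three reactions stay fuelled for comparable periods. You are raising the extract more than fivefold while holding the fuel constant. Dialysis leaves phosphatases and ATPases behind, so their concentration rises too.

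Which fixed ingredient might then fall short? Creatine phosphate is one candidate, but the nucleotides total only about 3.3 mM, and their supply per milligram of extract drops more than fivefold. Creatine kinase can recharge ADP, but cannot replace nucleotide that has been broken down further. You are retuning magnesium while assuming that the nucleotide optimum stays put.

That identifies an untested assumption without showing which ingredient matters. The rest comes from limited experimental evidence and could not be worked out from the recipe. The best NTP level rises with extract concentration, and two to three times the usual amount recovers much of the lost yield in dense reactions, even though high levels inhibit dilute ones. The mechanism is unsettled, so consumption remains only a suspect.

I would hold the post and run one NTP titration at both 15 and 80 mg/mL, using one, two and three times your present mixture, up to 3 mM each of ATP and GTP and 2 mM each of CTP and UTP. Retune magnesium at each level, because the added nucleotides bind it. Compare the best yield at each extract concentration. Whatever part of the gap closes belongs to the recipe and cannot be called inherent.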